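A PCR band of exactly the normal size can come from a fruit fly line with none of the protein detectable. I read today that transposon excision can produce such mutants, possibly through small, distant regulatory lesions. Anyone screening only for shortened bands throws them away.

I also read about membrane complexes, where one protein often pulls down its partner although the reverse experiment fails, perhaps because a tag is buried. Demanding both directions rejects real subunits. Each screen insists on something that only some true cases display.

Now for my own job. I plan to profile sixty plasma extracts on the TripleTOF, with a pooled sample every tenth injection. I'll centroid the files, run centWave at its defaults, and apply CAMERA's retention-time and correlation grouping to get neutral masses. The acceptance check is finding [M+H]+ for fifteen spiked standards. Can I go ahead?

My pipeline has compulsory tests too, and my check covers only the signals likeliest to pass, so it cannot reveal what happens to the rest. Weak adducts correspond to the mutants without big deletions. CAMERA's need for a second ion resembles the reverse pull-down. I could find all fifteen standards and still lose many masses.

Unlike a failed pull-down, though, my missing evidence is often already in the file. The default prefilter, three scans at intensity 100, can strip most adducts and fragments from centroided TripleTOF data while leaving most [M+H]+ peaks. So I'll set `prefilter = c(0, 0)` first and ease the correlation cutoff wherever it splits known pairs. My new acceptance check is that each standard retains the companions visible in its raw spectrum, within one group.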